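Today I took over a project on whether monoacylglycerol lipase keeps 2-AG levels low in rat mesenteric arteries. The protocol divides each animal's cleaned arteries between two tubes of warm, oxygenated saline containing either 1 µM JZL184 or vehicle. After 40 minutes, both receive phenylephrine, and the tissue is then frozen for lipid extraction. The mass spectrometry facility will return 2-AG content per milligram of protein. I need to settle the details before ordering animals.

Seeing 1 µM JZL184 beside phenylephrine and rat mesenteric arteries makes me pause. In tension experiments, concentrations above 300 nM are reported to relax these vessels directly, though the threshold is uncertain. Lost tone can then pass for a stronger response to 2-AG. For that kind of work I would begin at 300 nM and test the inhibitor alone.

Here, however, the arteries lie loose in tubes and the result is an amount of lipid. Nothing is calculated against a contraction, so there is no relaxation to misattribute. I will keep 1 µM, an ordinary concentration for inhibiting this enzyme in tissue, and proceed as written.

1. I will split each rat's arteries evenly between the tubes, so that every animal serves as its own control.
2. I will match the solvent concentration and incubate both tubes at 37 °C for 40 minutes, which lets covalent inhibition develop.
3. I will give both the same phenylephrine exposure and snap-freeze the tissue on an identical schedule, because 2-AG levels can change quickly during handling.
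4. I will extract in cold organic solvent containing deuterated 2-AG as an internal standard, saving the pellet for protein measurement.
5. I will ask the facility to sum 2-AG and 1-AG, since some of the lipid rearranges during incubation and extraction.
6. I will divide that sum by protein content, calculate the JZL184-to-vehicle ratio for each rat, and estimate the mean log ratio with its confidence interval.

A ratio convincingly above one would support the idea that the lipase holds arterial 2-AG down. If there is no rise, I will verify inhibition before dismissing the enzyme. That means giving treated and untreated homogenates 1 µM deuterated 2-AG for 20 minutes and measuring how much of the two labeled isomers survives. The untreated sample should have little left. The order for animals can go in today.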